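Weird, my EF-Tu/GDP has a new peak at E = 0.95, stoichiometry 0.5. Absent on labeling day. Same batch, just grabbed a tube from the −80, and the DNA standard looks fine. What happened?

Most likely the freeze and thaw. Labeled EF-Tu can unpredictably develop a population at E = 0.9 to 1, even when flash-frozen in 25% glycerol. The cause is unclear, and it may depend on the dyes. The good DNA standard largely clears the instrument. A stoichiometry of 0.5 doesn't exclude aggregates, since a clump of doubly labeled molecules gives the same ratio.

Also check that today's buffer really contains GDP and magnesium. At picomolar protein concentrations, bound nucleotide dissociates, and nucleotide-free EF-Tu is unstable.

Start with the data you already have. If the 0.95 bursts are brighter or longer than those in the main peak, suspect aggregates. If their share grows during the run, the protein is deteriorating after dilution, whereas a constant share points to the tube. Also compare absolute burst rates, because losing good protein to the walls can make a minor species look prominent.

Then thaw a second aliquot quickly and incubate 0.5 to 1 µM protein with 10 mM GDP for two hours at 37 °C, since incomplete equilibration also raises the compact fraction. Dilute to 50 to 100 pM in fresh buffer with 5 to 10 mM MgCl2, 1 mM GDP, 1 mM DTT, 0.1 mg/mL BSA and 0.01% Tween 20. Measure before and after spinning the stock at about 20,000 g for 15 minutes at 4 °C, alongside any unfrozen material. If spinning removes the peak, it was aggregates. Small oligomers won't pellet and need size exclusion in GDP and magnesium buffer. One clean tube doesn't clear the rest.

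If the fraction above 0.9 still exceeds your labeling-day value by more than fresh replicates vary, label new protein. Don't just cut out those bursts, because they overlap the real compact state and you would discard genuine molecules too.

From now on, label small batches shortly before your microscope time, keep them unfrozen, on ice and dark, and measure as soon as possible. Freeze single-use aliquots only as backups. Start every session, and test every thawed tube, with the GDP sample, since mostly open protein best exposes spurious high FRET, and confirm that a nonhydrolyzable GTP analog still shifts it toward compact.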